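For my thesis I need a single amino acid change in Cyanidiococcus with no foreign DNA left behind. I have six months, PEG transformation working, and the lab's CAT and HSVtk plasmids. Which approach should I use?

Use two-step homologous recombination in a haploid, selecting with CAT and then counterselecting against HSVtk with 5-fluoro-2′-deoxyuridine (5-FdU). Ganciclovir, the usual drug, barely inhibits marker-bearing Cyanidiococcus, so they would swamp your recombinants. Six months is realistic.

1. Flank a CAT-HSVtk fusion with direct repeats of about 500 bp of native sequence, both carrying your mutation, so excision leaves only the edit. Add homology arms of about 1 kb.
2. Transform a few micrograms of linear DNA and select on chloramphenicol.
3. Check both junctions and sequence the codon, then freeze correct clones.
4. Grow without drug for a week, then select in liquid medium with 5-FdU, titrated beforehand around 10 µg/mL against the integrant and parent. Most cells should die by day 7, but keep incubating for outgrowth around day 21.
5. Reclone and sequence across the locus, since survivors may merely have inactivated HSVtk. Keep two independent lines.

If the gene is essential, put the cassette just downstream so it stays functional. If counterselection disappoints, retransform with a marker-free mutant fragment before applying 5-FdU.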